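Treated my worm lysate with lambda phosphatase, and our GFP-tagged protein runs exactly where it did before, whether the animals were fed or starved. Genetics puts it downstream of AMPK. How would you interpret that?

I'd call it inconclusive. Many phosphorylations don't change mobility on ordinary SDS-PAGE, and GFP's extra 27 kDa makes a small shift harder to see. The possibilities, likeliest first, are these:

- The protein is phosphorylated without shifting. Run fed and starved samples, with and without lambda, on a 6 to 7.5% gel containing 25 to 50 µM Phos-tag. A slower band that collapses with treatment is good evidence.
- The phosphate was lost beforehand. Lysate prepared without inhibitors can dephosphorylate itself, so include worms snap-frozen and boiled directly in sample buffer.
- The starvation or phosphatase treatment failed. Blot for phospho-AMPK Thr172, since the usual antibody recognises worm AAK-2. The signal should rise with starvation and vanish with lambda, which needs manganese and is inhibited by EDTA and vanadate. Harvest fed worms quickly, as prolonged washing can activate AMPK.
- The regulation is indirect. Being genetically downstream doesn't make it a substrate, and AMPK could control its abundance, its location or a partner.

Do the phospho-AMPK blot first, then Phos-tag with an aak-2 mutant alongside. If there is still one band, try GFP pulldown and mass spectrometry, or mutate candidate AMPK sites to alanine and test for rescue.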